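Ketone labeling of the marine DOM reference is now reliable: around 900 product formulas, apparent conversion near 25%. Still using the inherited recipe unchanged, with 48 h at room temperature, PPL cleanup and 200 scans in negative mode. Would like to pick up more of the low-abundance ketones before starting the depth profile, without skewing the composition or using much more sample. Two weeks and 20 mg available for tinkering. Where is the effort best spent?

I'd spend it on acquisition and leave the chemistry alone. Weak products are probably sitting just below your detection threshold, and harsher labeling risks changing the composition you want to measure. If your recipe is ammonium acetate and cyanoborohydride, more reagent can even lower labeling, while longer reaction tends to raise conversion but add only modestly to the formula count, at a cost in carbon recovery.

Start with an existing labeled extract and compare 200, 400 and 800 scans. Quadrupling the scans should roughly double signal-to-noise, provided you co-add transients or full profile data before peak picking. At 2 µL/min and 50 µg/mL, an hour of infusion uses only 6 µg.

Next, try quadrupole isolation windows about 50 to 75 m/z wide, overlapping by 10, with longer accumulation. This often gains more because weak ions get a larger share of the trap's capacity. Back off if mass errors grow or close peaks merge. Keep a broadband spectrum for conversion and intensity comparisons, since windows distort relative abundances.

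In week two, run three independent preparations with the best settings, alongside unlabeled DOM and a reagent blank. About 5 mg should cover it at 1 mg or less per reaction. Count only products found in all three and absent from the controls, and use false label assignments in the unlabeled DOM to set your threshold. The original 900 formulas should keep their relative broadband intensities within replicate scatter.

If the count barely rises, look at cleanup. Salt clusters or strong reagent peaks call for an extra acidified water rinse of the PPL. If your label makes amines, also check the breakthrough, since protonated products can be poorly retained, and try one positive-mode run as a separate dataset.

Then fix the settings for the whole profile, and run the reference with every batch.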